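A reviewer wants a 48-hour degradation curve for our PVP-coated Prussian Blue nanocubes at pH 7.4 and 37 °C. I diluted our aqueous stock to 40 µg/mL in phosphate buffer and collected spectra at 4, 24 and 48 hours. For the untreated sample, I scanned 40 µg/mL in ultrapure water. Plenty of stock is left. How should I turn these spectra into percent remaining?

I would repeat the run, because it needs a reading in buffer just after mixing. Prussian Blue responds to pH 7.4 within seconds: its peak moves toward the blue and loses around 20% of its height. Acid reverses this, so it is not degradation. Against your untreated sample, particles that were 90% intact would look only about 70% intact.

1. Warm the phosphate to 37 °C and blank with it.
2. Add stock to one replicate, mix, and scan within a minute. This defines 100% for that replicate. Then start the next.
3. Choose the peak wavelength in buffer, probably 685–690 nm, and keep it throughout.
4. Report 100 × A(buffer, t) / A(buffer, 0) from blank-corrected values, checking that the pH stays constant.

Take a few extra scans during the opening minutes. If absorbance is falling quickly at this temperature, extrapolate those readings to the moment of mixing. Please don't rescue the old curve with a flat 20% adjustment, since your coating may give a different step. Keep the water sample solely as a stability control.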